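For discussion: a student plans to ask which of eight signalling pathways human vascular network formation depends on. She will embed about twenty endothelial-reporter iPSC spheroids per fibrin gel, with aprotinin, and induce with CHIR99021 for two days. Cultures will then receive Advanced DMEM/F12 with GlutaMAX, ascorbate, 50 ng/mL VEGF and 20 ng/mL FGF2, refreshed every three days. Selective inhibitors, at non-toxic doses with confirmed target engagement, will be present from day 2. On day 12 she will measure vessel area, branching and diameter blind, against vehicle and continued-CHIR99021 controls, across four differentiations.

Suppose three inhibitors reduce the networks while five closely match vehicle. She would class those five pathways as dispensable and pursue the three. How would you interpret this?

An inhibitor can appear inactive simply because it never reaches or blocks its target. Albumin in the medium and three days between feeds make that conceivable, but confirmed engagement largely answers it. Non-toxic dosing likewise makes general poisoning an unlikely explanation for the three reductions. Aprotinin preserves the fibrin and is shared with vehicle, so it matters mainly if plasmin-dependent remodelling is under test. Treatment from day 2 spans both endothelial specification and assembly, so the hits could affect either, but both fall within a broad question about network formation.

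The more serious issue is what the medium supplies. In tissue, several pathways promote vessel growth by making neighbouring cells produce angiogenic factors. Hedgehog and hypoxia signalling, for example, act partly by inducing VEGF. These spheroids probably contain non-endothelial cells capable of that role, but the cultures receive 50 ng/mL VEGF and 20 ng/mL FGF2 throughout. Those generous doses could replace the very output that an inhibitor removes. A pathway could be fully blocked, and normally essential, while the network looks just like vehicle.

Neither target engagement nor close agreement across differentiations would expose this, because the bypass lies downstream of the target and is present in every gel. The continued-CHIR99021 control tests prolonged Wnt activation and does not address it either. How many of the five are affected depends on their identities, but the design cannot separate an unnecessary pathway from one whose product has been provided.

The three hits are reasonable to pursue, while the five should be described only as not required under this supplementation. Before dropping them, the one addition is to retest them with VEGF and FGF2 lowered to the least that still supports measurable networks, alongside the full-dose condition. A defect appearing only at low supplementation would indicate a masked dependence. Masking is a credible risk rather than a certainty, but it is strong enough to make a general claim of dispensability unsafe.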